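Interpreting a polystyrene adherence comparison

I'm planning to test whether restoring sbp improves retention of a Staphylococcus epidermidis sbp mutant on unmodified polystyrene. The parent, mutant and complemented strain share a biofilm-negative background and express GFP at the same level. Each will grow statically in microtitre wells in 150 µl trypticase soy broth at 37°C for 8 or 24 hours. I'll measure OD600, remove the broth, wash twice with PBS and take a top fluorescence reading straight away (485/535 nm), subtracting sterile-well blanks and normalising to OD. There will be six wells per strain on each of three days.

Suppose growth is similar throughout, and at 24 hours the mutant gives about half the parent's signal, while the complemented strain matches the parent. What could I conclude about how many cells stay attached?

The reader responds to mature GFP left in the well, so what matters is whether each retained cell contributes about the same signal. Proportionality would fail if cells shaded one another, but that needs a dense, thick deposit. A biofilm-negative strain washed twice should leave scattered cells, small clusters or a thin layer, which attenuates very little light. Provided the detector isn't saturated, the response should be close to linear. Any shading would also dim the better-covered wells most, shrinking the difference you see.

Brightness per cell could vary because GFP needs oxygen to mature and dims at low pH, both relevant in static broth. To explain your result, though, mutant cells would have to be half as bright as the others. With matched expression, similar growth and the same PBS washes before reading, there is little reason to expect that.

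Broth and polystyrene also fluoresce, but washing removes most of the broth and your sterile blanks account for the remainder and the plastic. As long as the readings sit clearly above those blanks, background won't produce a twofold gap. If sbp made no difference to retention, all three strains should read alike, and restoring the gene would have no reason to restore the signal.

You could conclude that roughly half as many mutant cells remain attached at 24 hours, and that restoring sbp returns retention to the parental level. Similar ODs mean that neither growth nor the normalisation explains the difference, and complementation ties it to sbp. This is a relative measure of cells that withstand your washes on unmodified polystyrene. Absolute numbers would need a calibration, and the 24-hour result alone doesn't separate initial attachment from the ability to stay attached.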